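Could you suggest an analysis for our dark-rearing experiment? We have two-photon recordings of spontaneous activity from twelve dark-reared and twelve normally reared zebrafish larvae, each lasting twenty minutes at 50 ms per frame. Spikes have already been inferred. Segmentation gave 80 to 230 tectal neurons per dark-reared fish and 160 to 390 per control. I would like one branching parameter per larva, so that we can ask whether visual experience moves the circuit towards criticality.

Plan to compare the fish at equal neuron counts. Multistep regression can underestimate m when a fixed sample of cells is pooled into slow frames, badly so below about 100 cells. Keeping everything could make your dark-reared fish look falsely subcritical relative to controls.

To fit, add spikes across cells to get A(t), find the slope r_k of A(t+k) against A(t), and fit r_k = b·m^k. Use the same lags throughout, covering several autocorrelation times, and discard nonstationary recordings.

Repeat this on many random sets of 40, 80, 125, 160 and 200 neurons, as each fish allows, and graph m against set size. While blind to rearing, pick one size on the plateau, probably at least 125. That figure rests on a single model, so trust your graphs first.

Each larva's value is its mean over draws at that size, and is probably a lower bound. Leave out larvae with too few cells and state how many each group lost. Since matching is an untested precaution, repeat the comparison at other sizes, including 80, which restores everyone.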